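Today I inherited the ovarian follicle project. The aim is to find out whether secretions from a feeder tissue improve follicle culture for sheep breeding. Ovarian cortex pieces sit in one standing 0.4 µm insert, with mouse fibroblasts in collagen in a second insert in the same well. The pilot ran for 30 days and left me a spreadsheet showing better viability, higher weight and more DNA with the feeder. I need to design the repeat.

Before I trust those weights, I need to know that the added material is sheep. Fibroblasts can get into an adjacent insert in around three weeks and overgrow a specimen that still looks healthy. That rests on sparse microscopy, and not every lab finds it, so I should look for myself.

The species difference gives me a permanent marker, whereas shape and collagen staining would confuse feeder cells with ovarian stroma. My priority is to photograph each piece before rinsing, then run mouse-specific PCR on it with its surface layer included. Feeder gel and unexposed cortex will be my positive and negative controls.

I will also inspect floors and walls weekly, and stain the floors and both membrane faces for nuclei at harvest. Cell-free gels and feeders beside empty inserts go in too, although an empty insert staying clean cannot clear the others.

I will report how many wells show crossover and analyze with and without them. Filtered conditioned medium will test secretion separately. For now, the pilot shows a co-culture benefit with contact not excluded.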